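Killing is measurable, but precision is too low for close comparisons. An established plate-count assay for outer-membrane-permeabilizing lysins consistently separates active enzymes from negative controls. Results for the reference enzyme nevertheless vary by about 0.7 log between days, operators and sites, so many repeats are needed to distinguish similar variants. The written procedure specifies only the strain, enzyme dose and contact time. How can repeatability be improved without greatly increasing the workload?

Standardize how the cells are grown and what they are suspended in, then report every variant against a reference run on the same plate. Outer-membrane permeability depends heavily on growth state and ions, and your procedure leaves both open.

For the cells, specify the medium, temperature, aeration and a narrow harvest window, such as an OD600 of 0.45 to 0.55. Wash twice, adjust to about a million CFU/mL and use within 30 minutes. Have each site calibrate OD against counts, because instruments differ. Single-use frozen aliquots from one large culture can save more work, provided thawing doesn't change their susceptibility.

Fix the buffer recipe, pH, reaction volume, temperature and plate type, preferably low-binding polypropylene. Keep a buffer that already works, and equalize the salt brought in by each enzyme stock. Allow no substitutions, since a peptide-fused lysin may kill very differently in Tris and HEPES at the same pH, or after a modest pH shift. Set the pH at assay temperature, because Tris falls about 0.03 units per degree Celsius of warming. End the reaction with a defined dilution, such as tenfold into PBS, checking once that this stops the killing. Specify fresh tips at every dilution and a common counting rule. All this fits on one page.

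Distribute one reference lot in single-use aliquots, and subtract its log kill from each variant's to cancel shared daily shifts. Choose a dose giving about two logs, well clear of the detection limit. For close comparisons, run four twofold doses and compare the concentrations needed for the same kill. Multichannel dilution and spot plating keep that manageable.

Spend your repeats on independent cultures, with duplicate wells on three days as a starting point. Counting 100 colonies contributes only about 0.04 log of sampling error, so extra plates will barely touch your 0.7. If the standard deviation of the paired differences falls to 0.2 log, four runs should usually resolve a half-log gap.

Try the revised procedure at two sites for three days. If they still disagree, exchange cells and buffer separately to see which carries the difference. Your old data may help immediately, too: wherever variants shared a run, reanalyse them as paired differences.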